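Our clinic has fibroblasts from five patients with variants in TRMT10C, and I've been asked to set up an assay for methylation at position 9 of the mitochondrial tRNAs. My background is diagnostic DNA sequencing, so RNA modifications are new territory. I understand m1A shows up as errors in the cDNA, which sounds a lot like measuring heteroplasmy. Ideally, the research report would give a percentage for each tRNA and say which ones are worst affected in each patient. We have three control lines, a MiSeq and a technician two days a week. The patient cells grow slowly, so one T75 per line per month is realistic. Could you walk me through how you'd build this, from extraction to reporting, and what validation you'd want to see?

I'd use targeted RT-amplicon sequencing. Unlike heteroplasmy, mismatch percentage isn't the percentage modified: the RT can also stop at m1A or insert the correct T. Each tRNA can respond differently, even with similar flanking bases, so compare it with itself in controls and never rank tRNAs by raw signal.

1. Extract total RNA with TRIzol from three independent, passage-matched harvests (about three months), and DNase-treat it.
2. Reverse-transcribe 100 to 500 ng with specific primers and a read-through enzyme such as Induro. Position 9 leaves little primer room, so ligate an adapter to the cDNA, which also captures stops.
3. Aim for 2,000 UMI-deduplicated reads per site, covering both m1A9 and m1G9.
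4. Validate with no-RT controls, TRMT10C knockdown, between-run repeats and mtDNA sequencing to exclude variants. Pilot on control cells.
5. Report stop-plus-mismatch signal relative to controls, with confidence intervals. Rankings by relative loss remain provisional, and absolute percentages unavailable, until you calibrate each tRNA with full-length methylated/unmethylated mixtures verified by LC-MS. Short oligonucleotide calibrations may not transfer.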